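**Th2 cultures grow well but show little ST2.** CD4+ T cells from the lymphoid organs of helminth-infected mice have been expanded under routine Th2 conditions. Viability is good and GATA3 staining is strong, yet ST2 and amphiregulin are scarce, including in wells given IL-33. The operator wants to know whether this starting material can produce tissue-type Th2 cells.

Concluding that the cells cannot respond would wrongly blame the material for an effect of the culture. Routine polarization includes anti-CD3/CD28, which holds down both the proportion and total of ST2+ cells among infection-primed cells, even in IL-33.

**Restart without receptor stimulation.** Place fresh total CD4+ cells in uncoated wells at 0.5 million/mL in complete RPMI 1640. Supply human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL, and wait five days. Do not substitute parasite antigen, which also produces ST2-negative cells. There is no need for IL-4 or anti-IFN-γ.

**Confirm the fix.** About half of the IL-4-expressing cells should display ST2. Check that GATA3+ST2+FOXP3− numbers and supernatant amphiregulin exceed those in IL-2-only and anti-CD3/CD28 wells. To increase output, add 25 ng/mL each of IL-25 and TSLP, as they work only as a pair.

**If ST2 stays low, check the donors and medium.** Use mice about two weeks after infection, because uninfected donors barely respond, and keep arginine near 1.1 mM. Support comes only from H. polygyrus, so pilot other worms with the same controls.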